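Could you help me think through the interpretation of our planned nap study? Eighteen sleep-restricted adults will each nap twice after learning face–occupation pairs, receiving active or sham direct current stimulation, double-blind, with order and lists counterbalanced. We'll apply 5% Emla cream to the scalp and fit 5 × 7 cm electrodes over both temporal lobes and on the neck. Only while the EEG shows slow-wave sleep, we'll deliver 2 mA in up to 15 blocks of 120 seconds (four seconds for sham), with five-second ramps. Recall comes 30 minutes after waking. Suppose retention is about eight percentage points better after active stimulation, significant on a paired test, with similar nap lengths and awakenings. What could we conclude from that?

I start by asking what differs between a person's two naps besides sustained current through the brain. Order and lists are counterbalanced, but skin sensation might not cancel, since 120 seconds at 2 mA is a larger stimulus than four seconds. To explain eight percentage points, participants would have to notice the difference, identify the active session and recall appreciably more as a result. Here the scalp is anaesthetised, current flows only during slow-wave sleep, and awakenings are similar. Some redness or neck tingling could linger, but I doubt that an occasional correct guess would retrieve that many extra face–occupation pairs. Asking participants to guess their condition would document this.

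I also wonder whether they reach the test equally alert. Stimulation could change the stage from which they wake, and therefore their sleep inertia. With similar nap lengths and 30 minutes to recover, though, I would expect any remaining difference to be small. If stimulation deepened sleep, the extra grogginess would work against the benefit.

I would conclude that this stimulation protocol, delivered during slow-wave sleep, improved retention of face–occupation pairs relative to sham in sleep-restricted adults, by about eight points, with the size still imprecise in eighteen people. Because it followed learning, better consolidation is the likeliest explanation. The comparison does not establish that the temporal lobes specifically mediate the effect, that slow-wave timing is necessary, or that the benefit lasts beyond this test.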